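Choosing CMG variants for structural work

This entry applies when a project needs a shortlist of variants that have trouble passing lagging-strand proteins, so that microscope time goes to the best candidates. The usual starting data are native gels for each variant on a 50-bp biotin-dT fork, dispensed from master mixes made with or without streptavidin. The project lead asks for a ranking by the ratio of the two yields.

1. Repeat the measurements with each variant loaded before the roadblock is attached. Premixing can cut even wild-type yield roughly twofold, probably at loading, so the existing ranking may select poor loaders. Give 50 nM CMG two hours with 5 nM uncoated fork and 0.1 mM ATPγS at 37°C.
2. Saturate the fork with traptavidin, as judged by gel shift. Streptavidin is stable on single strands but leaks from standard duplex biotin-dT, which could let a defective variant look competent.
3. Supply 2.5 mM ATP and excess biotin for ten minutes at 30°C. The biotin stops traptavidin from binding after the start.
4. Carry an enzyme-free duplex through the same biotin challenge. Substantial loss means that the attachment must change before you rank anything.
5. Include premixed and unblocked reactions for every variant. Drop candidates that are inhibited only by premixing, because their trouble points to loading.
6. Before finalizing the shortlist, collect time courses with single-stranded competitor added alongside ATP. An endpoint can miss a variant that pauses and then finishes.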